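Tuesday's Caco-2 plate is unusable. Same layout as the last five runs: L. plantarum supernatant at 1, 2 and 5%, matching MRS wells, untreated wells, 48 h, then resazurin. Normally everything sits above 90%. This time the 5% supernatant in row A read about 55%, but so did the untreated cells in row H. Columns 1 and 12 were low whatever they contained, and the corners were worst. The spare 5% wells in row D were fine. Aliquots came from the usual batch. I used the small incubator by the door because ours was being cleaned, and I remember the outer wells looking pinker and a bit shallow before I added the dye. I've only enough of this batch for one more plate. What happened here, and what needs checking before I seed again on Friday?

This is almost certainly evaporation from the outer wells. The damage followed position regardless of treatment, the corners were worst, and the interior 5% wells were fine, so there is no reason to blame your supernatant. Shallow wells mean concentrated, hyperosmotic medium, and the pinker colour fits concentrated phenol red or a rise in pH. The small incubator probably had a dry water pan or frequent door openings, possibly with low CO2 as well.

Before Friday, I'd do the following:

1. Go back to your usual incubator, checking that its pan was refilled after cleaning and that it has held 37°C and 5% CO2 overnight, with no disinfectant smell.
2. Run a medium-only plate on the shelf you intend to use, for 48 hours if time allows. Compare corner and centre volumes with a pipette, and look at the colour immediately on removal. Edge losses above roughly 10% point to poor humidity, whereas pink-purple wells at full volume point to low CO2, which needs an independent reading.
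3. Redraw the layout using only the inner 60 wells, with 200 µL of sterile PBS in each perimeter well. Spread treatments, matching MRS controls and untreated cells across rows and columns, and include cell-free resazurin blanks.
4. Check that the flask you will seed from looks healthy, particularly if it also spent time in the small incubator.
5. Keep the last aliquots frozen until you have seen evenly attached cells and level volumes on treatment day. If the dummy plate or the cells look wrong, postpone, since cells are easier to replace than this batch.

If you have to use the small incubator again, fill its pan, verify the CO2 and put the plate at the back in a vented box with sterile wet tissue.

Record Tuesday's plate as a technical failure and exclude all of it, because the affected controls make normalisation unreliable. Your five earlier runs still stand.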